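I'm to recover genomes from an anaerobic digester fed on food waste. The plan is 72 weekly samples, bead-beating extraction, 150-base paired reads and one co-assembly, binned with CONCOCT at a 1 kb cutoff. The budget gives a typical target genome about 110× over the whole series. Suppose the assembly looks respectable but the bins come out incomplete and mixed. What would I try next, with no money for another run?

Before touching any settings, I should divide: 110 over 72 is about 1.5× per sample. A fixed amount of counting is being shared among a great many observations.

Small counts jump about by chance, and many are zero. A method that treats them as smooth measurements with bell-shaped errors can take those jumps for structure. CONCOCT adds a pseudocount, takes logarithms and fits Gaussian clusters, so the profiles of short contigs from scarce organisms could largely reflect luck and the added constant. Genomes would be split or mingled, and I might blame the sludge and abandon usable reads.

So shallow sampling may be hurting this coverage-based binner. It's only a suspicion, since the evidence is simulated and other labs' results are mixed. Merging everything into one coverage value would erase the weekly contrasts, and I can't buy fewer, deeper samples now.

I'd try a multinomial mixture such as MetaGen, which uses raw counts and can benefit from extra samples. I'd count reads per contig per week, start the clusters from the 10–30% of contigs with the most reads, iterate to convergence and choose the cluster number by BIC. To check the diagnosis, I'd run both binners on a simulated digester community at our depth, then compare the real bins for completeness and contamination using single-copy genes.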